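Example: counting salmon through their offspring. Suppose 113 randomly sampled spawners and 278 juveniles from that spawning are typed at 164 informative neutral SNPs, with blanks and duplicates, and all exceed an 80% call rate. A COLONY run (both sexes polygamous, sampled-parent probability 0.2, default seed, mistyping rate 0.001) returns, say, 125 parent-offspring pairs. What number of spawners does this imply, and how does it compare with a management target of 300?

Let's treat the 113 sampled spawners as marked fish. Each juvenile has two parents, so 278 juveniles give us 556 parental draws, of which 125, or 22.5%, are marked.

Now suppose we declared the target met and were wrong, despite clean blanks and duplicates. Those controls can't see the assignment step, where COLONY's random search might settle on different pairs with another seed. With only 300 spawners, we would expect about 209 pairs, so the search would have to miss 84, or 40%. With 164 informative SNPs and these call rates, most true pairs should be strongly supported. Another seed might move a few borderline ones, but hardly 84.

Going further back, the controls also can't see whether our sampled adults bred typically. They would need to leave about 40% fewer offspring than average, which is very unlikely for 113 randomly chosen fish.

So we estimate 113 × 556 / 125, or about 500 spawners. A rough 95% interval is 430 to 590, somewhat wider once we allow for unequal family sizes. That is about 1.7 times the target of 300, and comfortably above it.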